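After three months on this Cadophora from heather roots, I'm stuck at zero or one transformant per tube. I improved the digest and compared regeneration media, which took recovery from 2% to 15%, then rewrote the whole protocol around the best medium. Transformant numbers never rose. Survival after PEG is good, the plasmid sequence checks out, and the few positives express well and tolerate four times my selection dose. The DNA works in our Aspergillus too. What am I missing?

The bottleneck is probably DNA uptake or integration, since your marker works. Did your rewrite put the best regeneration sugar into the transformation buffer and PEG? It can be nearly useless there. Ilyonectria can regenerate well on sucrose yet need mannitol to transform, though Cadophora may differ.

Keep your plates and compare equimolar mannitol, sorbitol and sucrose in both solutions (about 1.1 M, warming the mannitol to dissolve it). Cross each with PEG 4000 at 20%, 40% and 60% in triplicate, since the wrong concentration can hide the right sugar. Choose by transformant count, then compare circular and linearised DNA. A gain from linearising points to integration. Include a water-lysed plating control, because if much of that 15% is hyphal fragments, you have fewer transformable cells than you think.

If that fails, move the cassette into a binary vector in Agrobacterium AGL-1. Co-cultivate induced bacteria with conidia or freshly fragmented mycelium on membranes, using 200 µM acetosyringone at about 22°C for two, three and four days. Then transfer to your usual selection plus cefotaxime, and keep the plates for a month.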